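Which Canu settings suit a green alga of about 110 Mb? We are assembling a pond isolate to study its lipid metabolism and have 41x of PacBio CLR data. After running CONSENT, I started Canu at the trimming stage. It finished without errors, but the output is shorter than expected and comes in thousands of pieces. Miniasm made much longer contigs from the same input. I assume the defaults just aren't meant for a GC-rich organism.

Most people would raise the allowed error rate or shorten the minimum overlap. Those changes are untested as a cure here, so first rerun Canu on your uncorrected reads with all of its stages enabled.

Reads that CONSENT has prepared can work in miniasm yet fail in Canu. Around 100 Mb, the penalty can exceed an order of magnitude in NGA50, with roughly a third of the genome absent. Your symptoms fit, although the real-world evidence is narrow. Keep other settings unchanged so that the rerun tests this diagnosis.

Afterward, add up all contigs, and separately those above 50 kb. If both sums move toward 110 Mb, the correction route was the likely culprit.

Don't settle on your present miniasm result yet either. It too may have been fragmented by upfront correction, so try raw reads followed by polishing. Choose among the finished assemblies by continuity, structural errors and base accuracy. Do this on the full algal dataset, because miniature or simulated tests can mask the failure and point you to the wrong assembler.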